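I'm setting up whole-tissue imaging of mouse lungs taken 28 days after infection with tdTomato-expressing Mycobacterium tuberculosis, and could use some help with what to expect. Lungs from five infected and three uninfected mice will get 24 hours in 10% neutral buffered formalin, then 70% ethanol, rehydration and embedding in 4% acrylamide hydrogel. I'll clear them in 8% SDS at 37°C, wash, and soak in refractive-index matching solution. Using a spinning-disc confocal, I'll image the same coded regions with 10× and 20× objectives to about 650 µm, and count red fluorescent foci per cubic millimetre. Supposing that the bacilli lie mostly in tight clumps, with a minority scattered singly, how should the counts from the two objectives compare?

Hydrogel clearing was developed on brain, and relies on fluorescent protein remaining anchored and folded while lipids are removed. Here the label sits inside bacilli, whose waxy envelope may admit hydrogel poorly. However, formalin crosslinks their proteins and the wall helps retain them. Ethanol and SDS may cost some brightness, but tdTomato in fixed clumps should remain detectable. Any loss would mainly affect single bacilli.

Lung also contains autofluorescent elastin, blood and macrophages, which could be counted as bacteria. To overturn the comparison, such spots would have to rival genuine foci in number and brightness. That is unlikely with a bright red reporter, and the uninfected lungs provide a baseline, although inflamed tissue may be somewhat brighter. Mycobacterial autofluorescence is weak and mainly blue-green.

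The remaining issue is optical. A bacillus is roughly 0.4 by 3 µm, and neither objective will reliably separate tightly packed cells. The 20× normally has the higher numerical aperture, so it should detect more dim singles and split some neighbouring clumps, though this advantage may shrink with depth.

Over matched volumes, the 20× should therefore give somewhat more foci per cubic millimetre, with both objectives finding essentially the same large clumps. The gap should be modest if singles are a minority of objects, but could be larger, since a small share of the bacilli can supply many foci. Both counts will fall well below the number of bacilli and should be reported as foci.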